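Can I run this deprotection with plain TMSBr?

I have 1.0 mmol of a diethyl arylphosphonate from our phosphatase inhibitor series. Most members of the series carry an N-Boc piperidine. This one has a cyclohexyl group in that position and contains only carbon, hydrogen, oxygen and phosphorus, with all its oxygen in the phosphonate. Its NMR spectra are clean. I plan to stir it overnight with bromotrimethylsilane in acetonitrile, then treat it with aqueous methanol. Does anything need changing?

Best answer: Go ahead as planned. Cleavage releases ethyl bromide, which matters when an N-Boc group comes off in the same flask, because the freed amine can be ethylated even at room temperature without added base. Your piperidine analogues would therefore call for 3-mercaptopropyl silica together with triethylamine. The cyclohexyl compound has no amine or comparable nucleophile, so it needs neither additive. Add the TMSBr under nitrogen, stir until LC-MS of a quenched aliquot shows both esters gone, evaporate, and hydrolyze in aqueous methanol for an hour.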